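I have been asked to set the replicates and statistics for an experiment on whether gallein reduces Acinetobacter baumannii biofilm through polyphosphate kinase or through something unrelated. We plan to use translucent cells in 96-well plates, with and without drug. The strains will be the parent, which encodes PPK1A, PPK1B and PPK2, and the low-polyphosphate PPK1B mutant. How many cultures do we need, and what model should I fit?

Before counting cultures, I notice that one missing enzyme is standing in for a missing activity. Low product doesn't justify that, because a copy that barely affects the total can still govern the trait being scored.

Our mutant keeps two kinases that gallein inhibits. If it responds to the drug, we might declare the effect off-target, and more replicates would only make us surer of the mistake.

PPK1A is the copy I can't omit. Its loss can reduce biofilm without measurably depleting polyphosphate, while PPK1B loss can do the opposite. Nobody knows why, and with mixed results between labs, I need to see it in our strain.

I'll use the parent and all three single mutants, passage-matched, with vehicle or gallein. That makes eight groups, starting with three independent cultures each to estimate the scatter. Polyphosphate gets its own measurement. I'll fit genotype, treatment and their interaction by two-way ANOVA with Tukey comparisons, looking for a mutant that matches the treated parent and drops no further, while staying above the assay's floor.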